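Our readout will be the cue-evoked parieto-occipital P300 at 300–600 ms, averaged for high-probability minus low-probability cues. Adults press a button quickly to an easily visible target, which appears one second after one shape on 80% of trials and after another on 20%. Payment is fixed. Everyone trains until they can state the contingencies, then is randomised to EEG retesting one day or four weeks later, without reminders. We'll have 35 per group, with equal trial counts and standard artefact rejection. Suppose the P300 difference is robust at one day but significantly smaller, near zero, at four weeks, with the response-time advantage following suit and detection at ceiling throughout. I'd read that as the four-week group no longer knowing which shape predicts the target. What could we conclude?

To read this as lost knowledge, I need the group difference to be real, to concern the cues, and to arise because people can't remember the contingencies.

The first two look reasonably secure. Everyone reaches the same criterion before randomisation, each person is retested once, trial counts match, and the groups are compared directly. Ceiling detection argues against wholesale disengagement. The 300–600 ms window closes before the target appears, so target-evoked activity can't explain the contrast.

The third assumes that anyone who knows which shape predicts the target will show a P300 difference. Does anything guarantee that? The P300 depends on the attention and relevance a stimulus receives. Here the target is easy to see, payment is fixed, and the task can be done accurately while ignoring the shapes. A day after training, the shapes probably still seem important. Four weeks later, without reminders, someone could remember the rule perfectly well and simply wait for the target.

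Does response time rescue the reading? That advantage also depends on using the cue to prepare, so it would vanish along with the P300 difference under either account, although findings are mixed on whether the P300 difference disappears when a known cue goes unused. Ceiling detection shows only that people watch for targets. The one direct measure of knowledge, stating the contingencies, is taken before the delay and never again. I therefore can't tell forgetting from knowledge that goes unused.

I need to ask them, and timing matters. Asking after the EEG allows relearning from the 80% and 20% trials, while asking beforehand may redirect attention to the shapes and restore the effect. Probing a random half of each group beforehand would give me an uncontaminated memory measure and leave the rest unprompted. About 17 people can distinguish near-universal retention from guessing, though not a subtle decline, but splitting the groups would halve the unprompted EEG sample. Extra participants who skip the EEG would avoid that cost.

As designed, I'd conclude only that the cues' influence on the P300 and response speed is weaker after four weeks. To test forgetting, I'd keep the EEG groups unchanged and randomise about 20 additional, identically trained people to each delay, asking only which shape predicted the target and how often. I'd say the knowledge was lost only if those answers also fall to around chance.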